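Yeast growing happily on calcofluor, a dye that inhibits chitin-rich cells, could be read as having regained no wall chitin. My reading says otherwise. On rich medium, a moderate dose misses partial restoration, which shows up on buffered synthetic medium, possibly because cells make more chitin there. So a test can flatten a real response to nothing.

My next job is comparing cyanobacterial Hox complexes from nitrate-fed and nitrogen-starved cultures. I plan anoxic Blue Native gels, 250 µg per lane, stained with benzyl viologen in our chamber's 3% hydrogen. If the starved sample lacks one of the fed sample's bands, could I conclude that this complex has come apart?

I'd again be trusting a negative at one modest dose, where anything below threshold looks absent. Hydrogen is my calcofluor, and an intact complex needing more of it is my partly restored yeast. I could report disassembly that never happened.

Raising the dose is risky in yeast, since it also inhibits mutants without extra chitin. Here I can raise it, with a deletion lane to expose unrelated staining.

Chamber gas can hide even a major Hox form, so I couldn't draw that conclusion. I'll seal the gel with 1 mM anoxic benzyl viologen, flush with 100% hydrogen at the vented station, and keep it there until the pattern stops changing. The chamber gel becomes a matched comparison. If the band is still missing, I'll check whether the subunits shift along the sliced lane before claiming disassembly.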